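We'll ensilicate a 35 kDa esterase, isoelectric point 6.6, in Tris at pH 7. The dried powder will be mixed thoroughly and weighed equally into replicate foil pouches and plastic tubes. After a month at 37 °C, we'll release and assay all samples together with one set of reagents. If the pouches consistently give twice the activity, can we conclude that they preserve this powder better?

The obvious worry is damage from the acidic release solution, but both groups get identical exposure.

More interesting is that you're drawing a comparison from one standard recipe, which can shortchange whichever candidate it suits less. In Tris, near-neutral proteins can be captured far worse than basic ones, probably because they attract silica weakly, and may need 50 mM glycine at pH 7.4. Poor capture could then be mistaken for poor preservation.

For that bias to arise, though, the groups must differ when the silica forms. Yours are portions of one mixed powder. Capture determines how much you have to divide, but cannot favour either container. So yes, that result would show that the pouches preserve this powder better under your storage conditions. Run the comparison as planned.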